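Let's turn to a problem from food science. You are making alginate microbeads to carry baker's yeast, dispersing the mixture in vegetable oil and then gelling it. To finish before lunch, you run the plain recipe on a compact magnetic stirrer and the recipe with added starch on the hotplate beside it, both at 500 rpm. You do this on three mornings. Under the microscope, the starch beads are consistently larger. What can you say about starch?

Nothing yet, because the machine changed along with the recipe. Two models showing identical rpm can give diameters about a third apart. Your three mornings agree? They would, since each repeats the same bias. The necessary speed error seems absurd? The dial doesn't measure the agitation that the droplets experience.

So make both recipes on one stirrer, three batches each, keeping the beaker and bar fixed. If you need both machines, run both recipes on each and compare within machines. The evidence here is limited, and only that check reveals how your pair behaves.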